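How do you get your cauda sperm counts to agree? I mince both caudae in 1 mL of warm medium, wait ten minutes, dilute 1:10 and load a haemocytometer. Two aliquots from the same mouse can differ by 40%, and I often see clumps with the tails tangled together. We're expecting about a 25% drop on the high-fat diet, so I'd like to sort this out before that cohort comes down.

The clumps are your likeliest problem, because they make every aliquot different. Trim off the fat, make several cuts per cauda instead of mincing finely, and allow 15 to 20 minutes at 37°C with occasional swirling. Remove the tissue and mix with a wide-bore tip immediately before sampling.

Dilute 50 µL into 450 µL of water to immobilise the sperm, remix, load and let them settle for five minutes. Count at least 200 heads per chamber, diluting less if necessary, and reload if the chambers differ by more than about 15%.

If clumps persist, homogenise in saline with 0.05% Triton X-100 and count the resistant heads, taking any motility sample first. Check agreement on spare mice, then count the cohort blind using one method.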